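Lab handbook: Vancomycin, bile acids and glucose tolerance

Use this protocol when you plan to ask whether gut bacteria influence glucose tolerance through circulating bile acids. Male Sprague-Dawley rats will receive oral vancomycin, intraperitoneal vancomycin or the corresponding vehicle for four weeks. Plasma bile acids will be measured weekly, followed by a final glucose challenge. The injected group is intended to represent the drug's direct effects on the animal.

1. **Bank feces from the injected drug and vehicle groups before dosing and around day 7.** Repeated intraperitoneal vancomycin decreases plasma secondary bile acids and hippuric acid in male rats, somewhat like oral dosing. Should that decrease prove microbial, subtracting it would hide part of the pathway you are studying.
2. **Assay the feces for vancomycin, ideally with 16S profiles or fecal bile acids.** Plasma changes alone cannot separate a bacterial action from altered liver or kidney handling.
3. **If you find drug or altered bacterial readouts, try another route and verify it in the same way.** The present group cannot be taken to represent direct effects alone.
4. **If you find neither, adopt the baseline provisionally and investigate host causes.** Retest feces at the final glucose challenge, because the early samples cover only the first week.
5. **Without fecal data, omit the subtraction for both glucose and bile acids.** Both would rest on the same untested baseline. Report each outcome for each route against that route's own vehicle.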